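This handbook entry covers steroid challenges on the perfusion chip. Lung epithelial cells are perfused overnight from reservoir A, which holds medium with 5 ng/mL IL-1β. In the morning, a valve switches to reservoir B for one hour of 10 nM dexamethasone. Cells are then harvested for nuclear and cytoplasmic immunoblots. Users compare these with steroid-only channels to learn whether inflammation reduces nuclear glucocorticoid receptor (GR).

1. Add 5 ng/mL IL-1β to reservoir B for the continuously exposed channels. Otherwise, switching the valve washes out the cytokine. Inhibition appears to need both prior exposure and ongoing signaling, and it may not survive the hour.
2. Record both reservoirs' contents before borrowing an effect size. Expect roughly 30% less nuclear GR with cytokine in both, and little change with it in just one. These estimates come from one line in conventional culture, so check them on the chip.
3. Run steroid channels with cytokine in A, B, both and neither, plus vehicle and cytokine-only controls. Switch every valve identically so that handling cannot explain a difference.
4. Correct nuclear bands for loading and set steroid alone to 100. Across independent runs, calculate (both − A only) − (B only − neither), because a negative value indicates more than additive inhibition.
5. Blot cytoplasmic and total GR too, since receptor loss may contribute.
6. Read a null A-only result against a continuous channel that shows inhibition. Without that comparison, recovery and unresponsive cells look alike.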